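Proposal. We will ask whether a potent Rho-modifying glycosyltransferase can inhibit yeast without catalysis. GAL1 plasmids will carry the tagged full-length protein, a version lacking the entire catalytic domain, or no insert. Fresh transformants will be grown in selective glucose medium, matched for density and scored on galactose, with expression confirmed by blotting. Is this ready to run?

Review. The design leans on a disabled protein produced in bulk, which is risky whenever a trace of function survives to be multiplied. Active-site substitution mutants of these enzymes can stop growth on galactose, probably for that reason. Their difference from wild type may then show only on glucose, where slight expression is apparently enough.

However, that requires a catalytic site, and your construct has none. No amount of induction can amplify an activity that is physically missing. If it inhibits growth, it does so without transferring sugars itself. Go ahead as written: spot fivefold dilutions, allow three to five days at 30°C, and compare both proteins with vector on galactose.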